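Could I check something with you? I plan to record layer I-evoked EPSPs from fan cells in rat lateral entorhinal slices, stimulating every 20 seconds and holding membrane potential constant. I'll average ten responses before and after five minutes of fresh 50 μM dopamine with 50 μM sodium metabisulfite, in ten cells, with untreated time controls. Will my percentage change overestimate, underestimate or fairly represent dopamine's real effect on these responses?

My first thought is that you are adding two substances, and untreated time controls cannot reveal an effect of the metabisulfite. Sulfite is a reducing agent that can modify proteins and consume oxygen, so could it change the EPSP by itself? At 50 μM it yields about 100 μM sulfite species, which is small beside the buffering and roughly millimolar oxygen content of carbogenated saline. To distort the answer appreciably, it would have to shift transmission by perhaps ten percent or more within minutes. I think that is unlikely at this ordinary antioxidant concentration, and omitting it would invite the greater problem of dopamine oxidation.

I also wonder about timing, since ten responses take about 200 seconds to collect. If that window extended well into washout, recovery would dilute the effect. With normal bath exchange and sampling at the end of the application, that error should be small. Stimulating every 20 seconds should induce little plasticity, and your time controls will capture rundown. Holding the potential constant removes changes in driving force, while any change in input resistance is part of dopamine's real effect on the EPSP.

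So I expect your percentage change, compared with the time controls, to fairly represent the effect of 50 μM dopamine at five minutes, most likely a suppression. Keep dopamine flowing until the ten responses are collected. Including metabisulfite in the baseline and control solutions would be an easy refinement, but I would not expect it to change the result.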